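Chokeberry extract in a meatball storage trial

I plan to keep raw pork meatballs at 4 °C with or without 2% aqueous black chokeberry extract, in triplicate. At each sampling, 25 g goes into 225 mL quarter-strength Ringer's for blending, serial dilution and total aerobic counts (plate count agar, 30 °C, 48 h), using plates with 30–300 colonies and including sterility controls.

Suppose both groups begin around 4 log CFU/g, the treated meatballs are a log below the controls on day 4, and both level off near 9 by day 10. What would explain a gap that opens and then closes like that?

Let's start with what a colony tells us: a cell or clump survived blending and grew on agar. We could get fewer colonies because the meat held fewer bacteria, or because extract travelled with them and suppressed growth on the plate.

We can size up that carryover. Blending takes 2% extract down to 0.2%. If day 4 counts are roughly 6 to 7 logs, we count plates at around the ten-thousandfold or hundred-thousandfold dilution, where the inoculum holds a couple of parts per million of extract or less, before the agar dilutes it further. Tenfold inhibition at that level is implausible. And if the extract did nothing in the meat and acted only on plates, we'd see the biggest gap at the start, when we dilute least. Our starting counts match.

Now we draw two growth curves under a ceiling near 9 logs, about where crowding, nutrient supply and waste products limit bacteria on spoiling meat. One log is only about 3.3 doublings, so a longer lag or somewhat slower growth opens our gap by day 4. The controls then reach the ceiling and stop, while the treated population keeps growing and catches up. Polyphenols may also oxidise or bind to protein, and tolerant organisms may take over, but convergence neither requires nor demonstrates those things.

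So the likeliest explanation is a real, modest delay in growth, followed by both groups reaching the same maximum density. We can best express the benefit as the extra time needed to reach a spoilage threshold such as 7 log CFU/g, roughly one to two days at these rates.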